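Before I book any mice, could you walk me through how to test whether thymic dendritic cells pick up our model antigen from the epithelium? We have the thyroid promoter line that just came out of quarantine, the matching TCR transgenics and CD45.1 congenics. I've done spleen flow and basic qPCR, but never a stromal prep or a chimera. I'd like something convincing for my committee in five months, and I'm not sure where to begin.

Begin by checking which thymic cells express the antigen in your line, since a thyroid promoter guarantees neither expression in epithelium nor restriction to it. Then make presentation by sorted dendritic cells your main experiment.

1. In month one, practise stromal preps on spare young mice, using Liberase and DNase at 37°C. Run qPCR on sorted medullary epithelium (CD45 negative, EpCAM and UEA-1 positive) and dendritic cells, with thyroid, no-RT and nontransgenic controls. If dendritic cells are positive, check Epcam for epithelial carryover, then try strand-specific reverse transcription, since the signal might be antisense RNA, which makes no antigen. Arrange chimera approval, training and breeding now.
2. In month two, culture 10,000 to 20,000 sorted thymic dendritic cells with 50,000 dye-labelled naive TCR transgenic cells for three days, pooling two or three thymi per sample. Include nontransgenic and splenic dendritic cells, T cells alone and separately plated peptide controls.
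3. By week eight, start chimeras to exclude dendritic cells making the antigen themselves. Give five million CD45.1 marrow cells to six to eight hosts each of transgenic and nontransgenic genotype, typically after two doses of 5 to 5.5 Gy for B6.
4. Eight weeks later, repeat the assay with donor-derived dendritic cells, checking for epithelial contamination. Presentation only from transgenic hosts demonstrates acquisition, leaving a month for repeats.

That should convince a committee, although excluding antigen arriving from the thyroid ultimately takes transgenic thymus grafts into nontransgenic hosts. If thymic expression is absent, switch early to RIP-OVAhi (secreted antigen, with thymic expression confined to mature medullary epithelium) with OT-I or OT-II cells. RIP-mOVA offers membrane-bound antigen, but its dendritic cells are Ova positive by ordinary qPCR, so showing transfer would depend on the chimeras.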